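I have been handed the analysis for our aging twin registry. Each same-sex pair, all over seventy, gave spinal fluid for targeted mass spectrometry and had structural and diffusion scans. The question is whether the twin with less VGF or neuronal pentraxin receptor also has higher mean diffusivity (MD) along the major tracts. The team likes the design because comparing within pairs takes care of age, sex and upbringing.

What can still differ between twins? Their ventricles can. The twin with roomier ones may have more dilute protein and more fluid mixed into tract voxels, which would mimic our hypothesis. Mass spectrometry still measures concentration, and an anisotropy cutoff or white matter volume term won't settle the matter.

So I need ventricular and intracranial volumes. I'll regress the former on the latter and standardize the residual as V, then see whether it tracks the proteins and MD. Using within-pair differences, I'll compare ΔMD ~ Δprotein with ΔMD ~ Δprotein + ΔV on the same pairs. Each protein and tract gets its own comparison, with both coefficients, confidence intervals and the fraction lost, 1 − adjusted/unadjusted. Then I'll rerun without pairs containing a cognitively impaired twin.

A stable coefficient I can call independent of ventricular size. A much smaller one I cannot disentangle from enlargement, though I may have subtracted real neurodegeneration. The mechanism isn't established, so I'll show both fits either way.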